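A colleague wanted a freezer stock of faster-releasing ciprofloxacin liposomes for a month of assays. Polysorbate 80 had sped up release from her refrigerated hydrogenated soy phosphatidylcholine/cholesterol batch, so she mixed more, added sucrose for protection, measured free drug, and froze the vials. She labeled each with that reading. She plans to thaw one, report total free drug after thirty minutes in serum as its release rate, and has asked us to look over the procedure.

This stock is unlikely to do what she wants. Polysorbate 80 can agglomerate these liposomes on freezing despite sucrose. Polysorbate 20 and Brij 30 tolerate freezing, but mainly add a burst of free drug. The drug left inside crystallizes and releases at roughly half the unfrozen rate. Her single reading would mistake that burst for speed, and her labels miss the leakage during freeze-thaw.

For faster release throughout, she should use unfrozen liposomes with 0.2–0.4% polysorbate 20 under hypotonic conditions. If a burst followed by slow release would serve, she should remake the stock:

1. Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, about 4:1 sucrose to lipid by weight.
2. Pilot 0.05%, 0.1%, and 0.2% polysorbate 20, expecting bursts from about a tenth to a third of the drug. Include unfrozen and surfactant-free frozen controls.
3. Mix, equilibrate for thirty minutes, and freeze 1 mL aliquots in liquid nitrogen.
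4. Thaw at room temperature and vortex. Inspect immediately and after thirty minutes, rejecting vials with deposits or growing turbidity.
5. Measure free drug promptly, since leaked drug can crystallize within a day at pH 6. Choose the concentration from this reading.
6. Follow release in 50% serum at 37°C. Calculate 100 × (R30 − R0)/(100 − R0), where R0 and R30 are the percentages free at zero and thirty minutes.
7. Compare each curve with B + (1 − B/100) × F(t), where B is the burst percentage and F(t) is percentage release from the surfactant-free frozen control. Agreement suggests that the surfactant changed only the burst.

These expectations rest on limited in vitro evidence, so she should confirm them in her pilot before committing the batch.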